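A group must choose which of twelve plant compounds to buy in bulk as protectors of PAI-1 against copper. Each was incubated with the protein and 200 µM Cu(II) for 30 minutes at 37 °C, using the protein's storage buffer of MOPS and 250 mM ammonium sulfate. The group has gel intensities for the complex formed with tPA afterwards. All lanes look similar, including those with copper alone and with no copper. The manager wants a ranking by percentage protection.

**1. How do such uniform lanes arise?**

They arise when the copper does too little damage for any compound to prevent. Storage-strength ammonium sulfate pushes the half-inactivating dose above 1000 µM, whereas at 100 mM salt it is near 150 µM.

**2. Can the compounds be ranked from these intensities?**

They cannot. Percentage protection is 100 × (S − C)/(U − C), where S is the signal with compound and copper, C is copper alone and U is the incubated copper-free control. With U close to C, the ranking mostly reflects noise.

**3. What must happen before the purchase?**

Repeat the screen with less salt. Store the protein cold as before, then bring it to 4 µM in 50 mM MOPS, 100 mM ammonium sulfate, pH 7.4, just before exposure. Because the quoted doses are approximate, first titrate pH-corrected copper from zero to 1000 µM in both buffers. Choose a low-salt dose giving about 80% loss, probably above 150 µM. Then retest the compounds with identical timing and matched final salt, since extra salt could pass for protection.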